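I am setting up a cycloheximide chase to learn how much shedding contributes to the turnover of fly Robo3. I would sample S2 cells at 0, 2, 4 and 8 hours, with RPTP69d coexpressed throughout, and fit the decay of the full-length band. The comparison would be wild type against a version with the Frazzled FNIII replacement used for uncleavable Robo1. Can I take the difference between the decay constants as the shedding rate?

That subtraction requires a mutant that stops shedding and otherwise behaves normally, and this one does not qualify. Putting the Frazzled domains into Robo3 does not alter its cleavage pattern in culture. It does wipe out detectable association with RPTP69d, which raises the surface fraction of wild type only. Your chase would compare receptors that are distributed differently in the cell.

Start by locating the cut, sizing the fragments against a set of Robo3 truncations. Short deletions or substitutions at that position are worth trying, with the native FNIII domains retained as far as possible.

Next, express each candidate beside wild type, both with and without RPTP69d, and apply three tests. Blots of lysate and medium should show less released ectodomain for the amount of receptor expressed. RPTP69d should still co-immunoprecipitate. Surface-biotinylated Robo3 divided by input should still climb when RPTP69d is present.

Run the chase with a mutant that meets all three conditions. If none does, report the half-lives without converting their difference into a shedding rate.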